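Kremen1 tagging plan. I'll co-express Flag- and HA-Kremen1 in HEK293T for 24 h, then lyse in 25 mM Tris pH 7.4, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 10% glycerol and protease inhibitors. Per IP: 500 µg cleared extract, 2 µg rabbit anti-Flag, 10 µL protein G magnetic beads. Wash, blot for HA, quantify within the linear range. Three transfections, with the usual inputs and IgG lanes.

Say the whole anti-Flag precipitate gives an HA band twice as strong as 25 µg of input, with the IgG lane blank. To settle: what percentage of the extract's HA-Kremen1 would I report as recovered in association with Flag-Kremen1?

The precipitate contains as much HA-Kremen1 as 2 × 25 = 50 µg of extract. It came from 500 µg, and I loaded all of it, so recovery is 50/500, or 10%.

Could that much come down simply because Kremen1 is a membrane protein? Sticking to beads or antibody, or aggregates settling with the beads, would also put HA in the IgG lane, which is blank. That leaves undissolved membrane carrying both tagged forms, which only anti-Flag would capture. For this to explain the band, a substantial share of the Kremen1 would have to resist the detergent and also stay in the supernatant during clearing. Assuming a volume of about 0.5 mL, I have roughly 5 mg of Triton against perhaps 0.1 to 0.2 mg of cellular lipid, which is ample to disperse ordinary membranes, and the spin removes large remnants. Micelles should also outnumber Kremen1 molecules by very roughly a thousandfold, so chance sharing of a micelle is negligible. Neither is a likely source of a tenth of the HA protein.

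The figure describes recovery, so it needs no correction for uncaptured Flag-Kremen1 or complexes lost in the washes. I'll calculate it for each transfection against its own input and give the mean and spread of the three.

For this result, I would report that about 10% of the extract's HA-Kremen1 was recovered in association with Flag-Kremen1.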